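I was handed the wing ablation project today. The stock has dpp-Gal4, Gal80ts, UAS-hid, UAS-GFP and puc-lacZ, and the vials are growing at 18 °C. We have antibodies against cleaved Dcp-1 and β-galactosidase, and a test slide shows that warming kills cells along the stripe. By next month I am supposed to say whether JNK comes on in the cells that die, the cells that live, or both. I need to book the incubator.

Ordinarily I would induce overnight for strong killing, but cells deep in apoptosis lose puc-lacZ, so only survivors would seem to respond. Fixing right after a short pulse also fails, because the reporter trails caspase by hours. I will accept less death and book 6 h at 30 °C, followed by 6 h at 18 °C before dissection. I will compare with end-of-pulse discs and shifted discs lacking hid. These times are only starting points. Caspase without reporter means I extend recovery, while heavy death with only survivors labeled means I shorten the pulse.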